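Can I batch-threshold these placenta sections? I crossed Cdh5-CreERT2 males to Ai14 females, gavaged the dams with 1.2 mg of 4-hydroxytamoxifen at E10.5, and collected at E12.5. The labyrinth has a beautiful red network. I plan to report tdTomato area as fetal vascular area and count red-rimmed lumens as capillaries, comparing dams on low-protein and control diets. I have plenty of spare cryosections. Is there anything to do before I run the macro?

**Best answer:** Stain those spare sections first, because some of your red rims surround maternal blood. This pulse labels sinusoidal trophoblast giant cells and syncytiotrophoblast layer I (SynT-I), probably because trophoblast expresses Cdh5. Your macro would overestimate fetal vasculature. Bringing Cre through the father does not help, since trophoblast comes from the conceptus.

1. Sketch the expected order from maternal to fetal blood: labeled giant cells, labeled MCT1-positive SynT-I, unlabeled MCT4-positive SynT-II, and mostly labeled endothelium. Roughly 70% of hematopoietic progenitors should also be red, as should invasive trophoblast around decidual vessels.

2. Confirm your pulse dates. Dosing at E7.5 gives a different map, with few labeled labyrinth endothelial cells or progenitors, but labeling in most fetal macrophages, most parietal giant cells and some junctional zone trophoblast.

3. Image tdTomato with both MCT1 and MCT4 by confocal microscopy, and stain adjacent sections for Endomucin or CD34. MCT4 alone would falsely reassure you, because it marks the spared layer. Red signal on its maternal side should belong to SynT-I or large-nucleated giant cells.

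4. Compare diets using vessels defined by the endothelial stain. For labeling efficiency, divide reporter-positive, marker-positive cells by all marker-positive cells, substituting length or area for syncytia. If you count progenitors, require c-Kit, nuclear RUNX and a position inside a fetal vessel, since sinusoidal giant cells also express c-Kit strongly.

5. Keep later claims narrow. A knockout with this driver needs a check for trophoblast deletion, and the easily recombined Ai14 cannot prove that another allele was deleted. Red progenitors need not have arisen locally, because aortic endothelium is labeled too. Hoxa13-Cre is a useful comparison, marking virtually all placental endothelium but almost no progenitors.

The evidence for this pattern is thin, and neither the completeness of trophoblast labeling nor the size of the overestimate is known. Check your own sections from both diets, and repeat the check if you change dose, stage, reporter or Cdh5 line.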